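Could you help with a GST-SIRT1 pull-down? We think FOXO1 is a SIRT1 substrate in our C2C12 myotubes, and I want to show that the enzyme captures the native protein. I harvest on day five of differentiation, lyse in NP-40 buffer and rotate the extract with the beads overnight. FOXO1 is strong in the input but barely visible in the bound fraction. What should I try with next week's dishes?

The usual response is to load more lysate, but that may only supply more deacetylated FOXO1. Cellular sirtuins can remove the mark your bait recognizes before harvest, leaving a strong input that binds poorly. Inhibitor added at lysis cannot put it back.

Give the living myotubes 10 mM nicotinamide for their last 24 hours, with vehicle-treated dishes alongside, and check viability. Run both lysates on GST-SIRT1 and GST alone without added NAD⁺, comparing each bound band with its own input. Better capture after treatment would suggest, though not prove, a substrate relationship.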